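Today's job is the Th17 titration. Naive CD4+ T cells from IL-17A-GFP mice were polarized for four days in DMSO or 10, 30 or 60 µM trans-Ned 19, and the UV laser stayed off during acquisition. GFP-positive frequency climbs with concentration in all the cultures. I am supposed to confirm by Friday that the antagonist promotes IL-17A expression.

Signing off now could mistake the compound's glow for IL-17A. Even with UV off, trans-Ned 19 can brighten the GFP channel, so a DMSO gate can yield a repeatable, dose-dependent false rise. I need nonreporter CD4+ cells polarized, washed and acquired identically in DMSO and at 10, 30 and 60 µM. Each sample's 99.5th percentile becomes the cutoff for reporter cells at that concentration alone. Real induction may remain, but until I have those four gates, I cannot say how much of the climb is biological.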